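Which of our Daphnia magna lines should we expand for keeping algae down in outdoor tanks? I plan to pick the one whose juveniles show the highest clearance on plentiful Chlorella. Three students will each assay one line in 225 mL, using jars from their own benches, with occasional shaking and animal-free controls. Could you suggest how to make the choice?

Give all three students identical jars, one fill depth and one shaking routine. At equal volume, Daphnia swim and graze more slowly in deeper, narrower water, even when oxygen and controls agree. A few centimetres matters, so you could end up breeding whichever line got the widest jar.

If the jars cannot all match, first run one line in each type simultaneously, with six grazed and six animal-free jars per type. Unless the confidence intervals exclude a gap big enough to change your choice, rank the lines only within a single jar type.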